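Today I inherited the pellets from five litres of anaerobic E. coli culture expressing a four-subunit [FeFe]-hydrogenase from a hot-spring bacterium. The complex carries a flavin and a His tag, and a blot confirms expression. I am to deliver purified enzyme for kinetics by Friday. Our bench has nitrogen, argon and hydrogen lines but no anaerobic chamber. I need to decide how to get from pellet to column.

The tempting choice is B-PER in a capped tube, since it seems gentle and keeps air out. But that could give me a convincing gel and only a few percent of the attainable activity. Active enzyme can be recovered after sonication with simple gas precautions, so I will proceed as follows.

1. I will saturate every buffer with nitrogen and flush the pellets, suspension and extract with argon.
2. I will suspend the cells in 50 mL of 50 mM Tris-HCl at pH 7.5, 150 mM NaCl, 25 mM imidazole, 1 mM dithiothreitol (DTT) and 2 mM flavin mononucleotide (FMN), adding lysozyme and DNase I.
3. I will sonicate at about 20% amplitude, 5 seconds on and 5 off, allowing 20 minutes of pulses over 40 minutes and stopping when protein release levels off. The tip stays submerged, with argon overhead and ice water holding the sample below 10 °C.
4. I will spin sealed tubes at 20,000 × g for 20 minutes at 4 °C, then promptly purify on nickel resin equilibrated in the same buffer minus FMN.
5. I will determine specific activity in extract and eluate by following benzyl viologen reduction at 578 nm and 37 °C in hydrogen-saturated buffer. About 20 µg of purified enzyme is my starting amount, and nitrogen-saturated buffer is my control.
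6. I will confirm hydrogen evolution from reduced methyl viologen, remembering that neither dye proves activity with physiological partners.

Support for this choice comes from a single enzyme, and the damage could reflect detergent, oxidation or cofactor loss. The DTT and FMN therefore stay in. Since certain other hydrogenases reportedly decay faster without fresh dithionite, I will also check resin compatibility and try small portions with and without it.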